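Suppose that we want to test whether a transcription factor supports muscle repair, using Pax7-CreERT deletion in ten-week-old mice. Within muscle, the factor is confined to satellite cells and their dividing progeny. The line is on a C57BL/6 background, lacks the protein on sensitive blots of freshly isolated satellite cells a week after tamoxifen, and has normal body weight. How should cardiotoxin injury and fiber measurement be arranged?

An induced deletion is serving here as a zero. Disabling a source can leave enough of its product to sustain a response, making a necessary component seem dispensable. CaMKII raises this problem: it can apparently survive for three months in quiescent satellite cells, and so calls for a depleting injury, full repair and a protein check before the test injury.

For that to happen, however, protein must still be present when repair begins. This factor is gone within a week. Because the cells are examined fresh, its loss cannot be credited to division in culture, and existing fibers hold no reserve.

Give tamoxifen to floxed mice and Cre-only controls, wait two weeks, and injure once. Measure fiber cross-sectional area across whole sections 14 days later.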